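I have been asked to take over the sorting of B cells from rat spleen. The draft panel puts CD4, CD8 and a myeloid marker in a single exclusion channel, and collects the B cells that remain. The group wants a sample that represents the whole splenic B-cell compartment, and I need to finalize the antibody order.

Does anything I want carry those markers? Yes, most rat marginal zone B cells display CD4, nearly half at roughly T-cell brightness, although their mouse counterparts lack it. This channel could discard half or more of them while keeping the follicular cells.

I will drop CD4 and exclude with CD3 and CD11b/c. Since that loss is inferred from staining, I will also check unseparated splenocytes, looking at where IgM-high, IgD-low cells fall with each exclusion antibody. After sorting, I will compare output divided by input for marginal zone and follicular cells.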